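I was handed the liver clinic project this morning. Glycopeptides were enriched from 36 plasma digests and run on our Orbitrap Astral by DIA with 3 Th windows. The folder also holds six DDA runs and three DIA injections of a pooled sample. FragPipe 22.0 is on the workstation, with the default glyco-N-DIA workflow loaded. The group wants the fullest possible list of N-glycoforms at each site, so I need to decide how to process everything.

At 3 Th, most glycopeptide spectra are dominated by one precursor, so I can search them directly if the engine computes mass and charge from MS1.

My reflex was to build a DDA library, but this workflow exports only glycans with UniMod identifiers. I could lose nearly half my identifications, and extra runs or a longer glycan list would meet the same filter.

I will therefore search the DIA files in Byonic, allowing two precursors per scan, with 10 ppm precursor and 20 ppm fragment tolerances. I will filter each run to a 1% false discovery rate and require repeat detection in the pool. DIA-Umpire would probably give me a quarter as much, and MSFragger treating DIA as DDA almost nothing.

Those expectations rest on thin evidence, so I will check them on our pool. Peptide error control does not validate glycans, which means inspecting Y ions and monoisotopic assignments for key hits. If the group later wants library quantification, I will first divide exported by identified unique peptide-glycan pairs and report that coverage.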